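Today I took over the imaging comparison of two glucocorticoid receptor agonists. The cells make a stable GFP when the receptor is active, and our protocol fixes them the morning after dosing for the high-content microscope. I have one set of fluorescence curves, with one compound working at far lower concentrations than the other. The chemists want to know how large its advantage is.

Stable GFP builds up, so each image sums everything since dosing. If one agonist starts slowly, its EC50 may still be dropping when the other's has stopped. The advantage I report would then depend on when we added fixative, however clean the fits look.

I will image live cells instead, collecting full curves at several times, with enough dilutions to cover a 100-fold drift. I can only use times that define both plateaus. For each compound, I will divide the early EC50 by the late EC50. The quotient of those two shifts tells me how much the potency ratio changes, and I will test its logarithm against zero across independent runs. If it differs, I will add times and look for leveling.

For onset, I will track receptor entry into the nucleus at each compound's overnight EC80, remembering that a delay does not identify its cause.

I have no basis for predicting the drift in this system. The chemists get one ratio for the window if the shifts agree, and time-labeled ratios otherwise.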